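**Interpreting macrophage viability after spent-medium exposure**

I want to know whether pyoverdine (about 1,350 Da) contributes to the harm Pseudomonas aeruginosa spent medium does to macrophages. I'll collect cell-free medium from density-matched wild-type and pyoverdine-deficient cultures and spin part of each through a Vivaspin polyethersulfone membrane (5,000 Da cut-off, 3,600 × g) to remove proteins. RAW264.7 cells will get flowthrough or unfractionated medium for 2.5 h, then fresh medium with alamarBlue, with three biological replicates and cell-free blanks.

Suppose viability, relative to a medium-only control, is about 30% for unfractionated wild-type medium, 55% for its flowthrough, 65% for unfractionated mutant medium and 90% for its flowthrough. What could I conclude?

A wrong conclusion here would most plausibly begin at a step that the blanks and medium-only wells cannot see, and the spin is one such step. If the membrane retained or adsorbed most of the pyoverdine, the flowthrough would not be testing it. However, a water-soluble molecule of 1,350 Da is well below the 5,000 Da cut-off, and polyethersulfone is a low-binding material. Modest losses are plausible, but near-complete loss is not. The numbers also argue against it, because the gap between wild type and mutant is 35 percentage points both before and after filtration. Had the responsible material been removed, the two flowthroughs would have converged. Comparing absorbance near 400 nm before and after the spin would confirm recovery.

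The other unseen step is the move from genotype to molecule. Losing pyoverdine changes iron status and signalling, so the mutant can differ in other secreted products even at matched density. The best-known pyoverdine-regulated products, exotoxin A and PrpL protease, are far too large to pass the membrane and cannot explain the flowthrough difference. Another small product could contribute, but it would have to account for essentially the whole gap to overturn the reading. That is possible, though less likely than a contribution from the abundant siderophore that the mutation directly removes.

The results would therefore support a contribution from pyoverdine. A pyoverdine-dependent, low-molecular-weight activity lowers viability by about 35 points, from 90% to 55%. Material retained by the membrane, probably including proteins, accounts for roughly another 25 points in both strains, and the mutant flowthrough does little harm. These shares are approximate, since toxic effects need not add linearly, and alamarBlue after 2.5 h reports metabolic capacity, which can fall without cell death. Adding purified pyoverdine to mutant flowthrough at the wild-type concentration would establish that the molecule itself is responsible.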